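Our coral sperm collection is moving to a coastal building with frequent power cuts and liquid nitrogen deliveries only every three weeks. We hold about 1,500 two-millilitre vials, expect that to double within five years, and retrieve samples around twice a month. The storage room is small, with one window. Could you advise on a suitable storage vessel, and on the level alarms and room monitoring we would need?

I would buy two narrow-necked aluminium storage dewars with box racks, each of about 120 to 175 litres and holding 3,000 to 6,000 vials. Split every colony's samples between them, so that either can take the whole collection if one fails. They need no power and typically lose about a litre a day, giving a static holding time of several months. Plan on half the quoted figure and top up at every delivery. If money is tight, start with one and a pressurised supply tank, which is also a useful reserve, although it loses 1 to 2% daily.

Liquid storage gives the longest margin, but nitrogen can leak into vials and burst them on warming, so wear a face shield and rest them in vapour before thawing. A high-efficiency vapour freezer is better if cross-contamination matters, but needs a more dependable supply. I would avoid mechanical freezers.

Fit each vessel with a battery-backed level alarm and a temperature probe at the top box. Set the level warning just below the normal three-week low, and the temperature alarm at about −150 °C. Send alerts over the mobile network to at least two people, and test them monthly. Log dipstick readings weekly, since rising consumption or a sweating shell warns of vacuum failure. Rinse salt off fittings and check for corrosion.

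The small room is the main hazard, as a litre of liquid makes about 700 litres of gas, and a window is insufficient. Install a fixed oxygen monitor about a metre above the floor, alarming at 19.5% and 18%, with a display and sounder outside. Add low-level extraction, around ten air changes an hour, with backup power for both. Have your safety officer calculate the worst-case spill before moving, and use a ventilated outdoor enclosure if the room fails. Fill outdoors where possible, never alone, and never enter during an alarm.

Finally, move the samples in charged dry shippers, and lodge duplicates at another institution.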